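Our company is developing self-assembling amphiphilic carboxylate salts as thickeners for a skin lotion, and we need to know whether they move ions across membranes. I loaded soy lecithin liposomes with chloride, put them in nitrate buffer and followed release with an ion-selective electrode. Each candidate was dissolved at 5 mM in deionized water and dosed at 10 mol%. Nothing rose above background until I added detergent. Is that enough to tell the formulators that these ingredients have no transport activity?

An electrode trace rises only when the added material reaches the membrane and then moves chloride across it, so a flat line can reflect either the molecule or its delivery. With self-associating amphiphiles, a water stock can give that flat line even though a DMSO stock produces efflux.

Repeat your negatives from 5 mM solutions in neat DMSO before signing off. Pipette them directly into the stirring liposomes, without an intermediate dilution in buffer. If you use 3 mL at 1 mM lipid, 60 µL gives your present dose. Then work upward in volume, subtracting an equal-volume DMSO blank each time and stopping when the blank becomes leaky.

You may see no change. Support comes from a single chemical family, and reports are inconsistent. Some of those compounds do just as well from 95:5 water/ethanol in a pH-gradient assay, and nobody knows why the outcomes differ. Settle it for your materials by running that mixture, water and DMSO at equal doses on one liposome preparation.

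Since your lotion is water-based, test its aqueous formulation too, and attach the stock solvent and concentration to each result.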